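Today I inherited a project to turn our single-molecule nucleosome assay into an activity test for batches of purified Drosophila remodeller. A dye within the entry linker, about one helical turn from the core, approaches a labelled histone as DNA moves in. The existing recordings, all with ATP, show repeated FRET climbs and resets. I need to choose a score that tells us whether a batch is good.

Most people would count climbs per minute. But that could pass a dead motor, since binding alone can give half-height climbs that reset equally often. The incoming dye might also block sliding, leaving me counting failures.

First I'll remodel entry-labelled, exit-labelled and unlabelled nucleosomes identically and compare product/total nucleosome intensity on a native gel. If the entry label lags, I'll switch to the exit label. Each batch gets credit only above its no-ATP and non-hydrolysable analogue controls. Labs disagree about dye interference, so I need to check our enzyme directly.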